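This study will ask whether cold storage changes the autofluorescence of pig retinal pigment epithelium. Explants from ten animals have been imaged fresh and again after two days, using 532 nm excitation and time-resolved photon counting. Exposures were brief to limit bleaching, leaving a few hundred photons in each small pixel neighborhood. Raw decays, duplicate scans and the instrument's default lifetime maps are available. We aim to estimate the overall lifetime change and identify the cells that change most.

**Rationale.** Both time points will be analyzed with one pooled decay per cell. In dim retinal recordings, this tends to yield longer lifetimes than pixel-kernel fitting, perhaps because sparse decays underrepresent the slow tail. Comparing default maps of fresh tissue with pooled fits of stored tissue could thus create a false storage effect, however good each fit appears.

**Preparation.** We will segment the channel with the sharpest mosaic, smoothing only a working copy. Other channels and sessions will be aligned by fluorescence patterns. Raw histograms will be summed within complete cells, omitting one-pixel borders. Where the mosaic has broken down, we will pool matching regions at both times.

**Overall change.** Histograms containing at least 300 photons will receive a maximum-likelihood biexponential fit. The outcome will be τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1. Changes will be averaged per animal, which is the unit of replication.

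**Individual cells.** Cells will be ranked by their displacement in phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t). Here h(t) is the pooled histogram and ω is 2π times the repetition rate. Separate fit components will appear only as image averages because pooling does not make them repeatable in single cells.

**Method offset.** Evidence from different laboratories is mixed and may not transfer to pig explants. We will therefore report paired differences between pooled and kernel lifetimes from identical recordings. We will also refit after random thinning to kernel-level counts, which should lower τm if photon scarcity is responsible. A Bayesian refit will test dependence on the estimator.

**Quality control.** Duplicate scans and opposite scan directions will establish repeatability. Displacing the mask by one pixel should leave cell values nearly intact, whereas rotating it by 90° should abolish agreement.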